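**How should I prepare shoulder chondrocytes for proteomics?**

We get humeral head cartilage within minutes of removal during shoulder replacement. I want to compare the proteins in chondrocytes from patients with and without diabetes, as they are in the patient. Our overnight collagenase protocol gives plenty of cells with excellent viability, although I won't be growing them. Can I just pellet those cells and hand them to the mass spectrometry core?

**Accepted answer**

Add one step at the very beginning. Give the freshly dissected pieces 2 hours in 0.1% paraformaldehyde at 4°C, and wash them with PBS. Then use 0.1% pronase for an hour, followed by 0.1% type I collagenase overnight with shaking, both at 37°C.

That excellent viability means your cells can react to isolation all night. Expect several percent of their proteins to shift, mostly upward, including HMOX1, NOS2 and MMP3. Processing both groups identically is no guarantee, because diabetes might alter the reaction itself. People often suggest faster digestion plus a translation inhibitor, but the cells keep signaling and destroying proteins that they can no longer replace.

Your core may worry about fixative. At this low concentration, the cells still come free, and lysis in 5% SDS followed by S-Trap digestion supports approximately 7,000 protein measurements by data-independent acquisition.

There is no direct proof that this matches intact cartilage, so try a few divided specimens first. Halves fixed at the start should have much less of those three markers than halves fixed at the end.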